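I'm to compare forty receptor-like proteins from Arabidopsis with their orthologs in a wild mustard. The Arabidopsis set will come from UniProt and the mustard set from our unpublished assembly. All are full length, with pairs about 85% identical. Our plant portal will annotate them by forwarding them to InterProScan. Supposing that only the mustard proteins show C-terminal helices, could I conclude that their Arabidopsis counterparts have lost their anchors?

My two groups differ in something besides species: one is already known to the software, and the other is new. A service that recognises an input may hand back a saved answer, and that answer may cover fewer analyses than a new calculation would. Familiarity can then pass for biology.

Here the Arabidopsis proteins would be recognised, so they would be the ones to look soluble, and I'd be reporting losses that never occurred.

Around 2013, online InterProScan could silently omit transmembrane predictions for exact UniProt matches, while a single changed residue brought them back. Licensing was the reported reason, probably because stored matches excluded TMHMM. I don't know whether our portal behaves that way, so I'll submit a known UniProt membrane protein both unchanged and with one conservative substitution. Helices in the altered copy alone would confirm it. Either way, I'll run TMHMM and SignalP directly on all eighty original sequences, and keep the Arabidopsis blanks as "undetermined" until those results are in.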